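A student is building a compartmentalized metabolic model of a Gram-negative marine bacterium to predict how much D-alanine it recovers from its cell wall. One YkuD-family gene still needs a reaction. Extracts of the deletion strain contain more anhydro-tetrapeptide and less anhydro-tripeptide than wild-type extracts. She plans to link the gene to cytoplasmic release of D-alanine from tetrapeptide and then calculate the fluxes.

**Why might her fluxes be wrong?**

Turnover fragments inherit the wall's stems. Losing a periplasmic L,D-transpeptidase can cause the same shift, so she may be misassigning both reaction and compartment.

**What should she measure first?**

She should compare UDP-MurNAc-tetrapeptide and digested sacculi between strains, then compare fragments again with the importer gene ampG deleted from both.

**Which outcomes would justify her entry?**

The mutant should accumulate that precursor and keep its wall tripeptides and 3-3 links. Blocking import should erase the anhydro-tetrapeptide difference. Until then, the gene stays unassigned.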